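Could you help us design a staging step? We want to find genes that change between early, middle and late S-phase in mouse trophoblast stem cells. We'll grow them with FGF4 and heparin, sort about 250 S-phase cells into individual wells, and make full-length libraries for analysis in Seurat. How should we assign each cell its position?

Reading position from RNA requires a calibration, and the one at hand was made in quite different cells. When markers lose their meaning in a new setting, software still gives an answer, often the one reserved for finding nothing.

In Seurat, the calibration is a pair of human tumor gene lists, and finding nothing is reported as G1. Your middle group could disappear under that label. With S-phase mouse embryonic stem cells, over half can be called G1, against the quarter expected from zero-centered scores, while occasional S and G2/M calls correspond to early and late S. Differences of species or cell type probably explain it. I suspect the same for trophoblast, and comparing the calls with each cell's DNA would tell you.

Don't substitute an embryonic stem cell list, because progression markers overlap little between systems. Lyse your cells with carboxylic acid magnetic beads, use the supernatant for RNA, and amplify and sequence the retained DNA to about four million reads each. Using G1 cells as a baseline, calculate the percentage of bins replicated and keep cells at 10–90%. That gives you their positions. Then fit log expression against it with a generalized additive model, taking genes at a false discovery rate of 0.05 as your markers.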